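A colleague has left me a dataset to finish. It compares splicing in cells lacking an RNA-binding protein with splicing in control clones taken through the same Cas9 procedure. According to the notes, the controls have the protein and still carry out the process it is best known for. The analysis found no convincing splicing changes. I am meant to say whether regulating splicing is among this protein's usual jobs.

Measure the protein in the controls against the parental line before interpreting anything: that goes at the top of my list. I need all the cells grown and treated together, then one blot with a parental dilution series and a loading marker.

It is tempting to trust controls that had identical handling and still function. But a small fraction of the normal amount may sustain one job while falling short for most splicing targets. I would then see a flat comparison even for a real regulator, and more sequencing would not supply the missing dose. The evidence for such clones is narrow and their cause unknown, so I should check without presuming.

If the controls are low, I will find better ones, include parental RNA, and restore the protein in the knockout at doses reaching the parental level. For each event I will compare spliced/(spliced + unspliced), since raw counts also track abundance.

If the controls match parental cells, any established targets respond, and acute depletion agrees, I can report little influence under these conditions. While the level is unknown, I can say only that these clones did not differ detectably.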